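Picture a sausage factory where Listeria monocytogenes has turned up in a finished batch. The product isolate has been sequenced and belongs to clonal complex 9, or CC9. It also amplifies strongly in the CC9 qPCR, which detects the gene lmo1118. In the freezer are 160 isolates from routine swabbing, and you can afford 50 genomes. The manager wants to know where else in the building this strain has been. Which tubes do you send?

You will be tempted to drop the negatives, since the product isolate amplified. But near-identical members of one clone can differ in whether they carry lmo1118, so you could be dropping matches. An isolate leaves your list only when you show it belongs elsewhere. Run known positives and negatives at your working DNA concentration, and set each assay's cycle threshold cutoff just above the early true positives. Then test CC9 negatives for the factory's other complexes, commonest first. Late signals exclude nothing. Sequence whatever stays unassigned alongside some CC9 positives, and let genome distance decide.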